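Short dendritic cell priming reverses the apparent TH17 phenotype

When testing which TH17 phenotype human dendritic cells (DCs) instruct through dectin-1, it is natural to add T cells a few hours after stimulation and attribute the result to the stimulus. But priming time reverses the answer. When monocyte-derived DCs are primed with curdlan or heat-killed Candida albicans for 3 h before naive CD4+ T cells are added, about three quarters of the resulting IL-17+ cells co-produce IFN-γ. After 48 h of priming, only about a fifth do.

Short-primed DCs yield mostly co-producers because they supply too little active TGF-β, which restrains IFN-γ co-production. Its release requires the protease MMP14 and type I interferon-induced integrin αvβ8. IFNB mRNA peaks around 2 h, and β8 protein appears around 8 h and peaks around 16 h. Active TGF-β is undetectable in the first few hours and present by 24 h. Its absence at the very start of co-culture may set the phenotype, but that isn't established, as short-primed DCs might instead never activate enough.

Prime DCs for 48 h, keeping a 3 h arm as a control, then co-culture them 1:1 with naive T cells for five days. Report both total IL-17+ frequency and the fraction of IL-17+ cells that make IFN-γ. Measure active TGF-β with reporter cells. An ELISA of acid-treated supernatant measures total TGF-β, which is similar for stimulated and unstimulated DCs at 24 h.

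Confirm TGF-β dependence in both directions, using the same donors and washing steps. Adding active TGF-β1 (20 ng/ml) to 3 h-primed co-cultures cuts co-producers to about a fifth. Adding anti-TGF-βRII (5 µg/ml) to 48 h-primed co-cultures raises them to about two thirds.

Priming for 48 h does not keep co-producers low when type I interferon signaling is blocked or excess IFN-β is added. TGF-β also restrains co-production in memory T cells cultured with 48 h-primed DCs, where blocking its receptor roughly doubles co-producers from about a fifth. The priming-time effect itself isn't established for other durations, memory T cells, other antigen-presenting cells or receptors, or live fungi. Start with 48 h in similar systems, and don't assume short priming is safe there. Which timing better represents infection in vivo is unknown, and short priming still suits questions about newly stimulated DCs.

State the priming time in every conclusion, and do not call IL-17/IFN-γ co-production the characteristic response to a stimulus on the basis of short priming alone.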